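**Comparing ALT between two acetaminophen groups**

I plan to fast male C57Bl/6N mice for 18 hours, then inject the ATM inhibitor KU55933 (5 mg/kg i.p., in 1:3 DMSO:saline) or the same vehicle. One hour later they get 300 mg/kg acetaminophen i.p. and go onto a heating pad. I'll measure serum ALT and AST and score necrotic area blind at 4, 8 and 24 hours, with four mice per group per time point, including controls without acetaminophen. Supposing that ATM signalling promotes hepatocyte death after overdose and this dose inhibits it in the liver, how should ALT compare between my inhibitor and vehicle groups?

ALT should be lower in the inhibitor group, because fewer dying hepatocytes release less enzyme. The gap may be small at 4 hours and should be clearer at 8 and 24 hours, with AST and necrotic area following it. Mice without acetaminophen should stay near baseline.

Pretreatment does raise the question of whether both groups receive the same insult. Acetaminophen must be converted, mainly by CYP2E1, to NAPQI, which glutathione then removes. DMSO inhibits that conversion and could substantially blunt injury at this concentration, but both groups receive it, so it should narrow your window without reversing the comparison. KU55933 itself is not shared. If it slowed NAPQI formation or improved its removal, ALT would fall further. To cancel the expected protection, it would have to increase NAPQI exposure, and an hour is little time for meaningful P450 induction.

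An effect on metabolism therefore matters chiefly if you later argue backwards from low ALT to ATM. Your samples begin too late to exclude it reliably, so that claim would need similar glutathione depletion at about 30 minutes and similar protein adducts at 1–2 hours in both groups.

Under your assumptions, the prediction holds: expect lower ALT with KU55933 than with vehicle, though probably still above baseline. The size of the reduction cannot be predicted, and four mice per group will reliably reveal only a large one.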